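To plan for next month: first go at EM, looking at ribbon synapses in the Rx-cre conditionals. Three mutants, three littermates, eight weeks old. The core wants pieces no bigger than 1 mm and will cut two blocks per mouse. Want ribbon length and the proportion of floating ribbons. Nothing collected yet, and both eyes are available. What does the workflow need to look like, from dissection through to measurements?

Plan on taking both blocks from nasal retina. Rx-cre deletion can be complete there but mosaic elsewhere, and EM won't tell you which terminals escaped. Your colony may differ, so check an oriented wholemount for the target protein or a Cre reporter beforehand, and follow that map.

I'd use one eye for conventional TEM and keep the other for target protein, CtBP2 and bassoon staining, which shows whether defects follow deletion. Agree on the fixative with the core first, and practice on a spare mouse.

- Collect everyone at the same time of day and in the same lighting, since both can affect ribbons.
- Mark dorsal and record left or right to identify nasal. Enucleate and immediately remove the cornea and lens in 2% paraformaldehyde and 2.5% glutaraldehyde in 0.1 M cacodylate, pH 7.4.
- After an hour, cut 1 by 0.5 mm pieces at matched nasal positions in both genotypes, about 1 mm from the optic nerve. Fix overnight at 4°C, keeping labeled spares from each quadrant.
- Have the core osmicate, embed and cut vertical 70 nm sections, checking orientation on semithins first.
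- Image about 50 rod terminals per block systematically along the outer plexiform layer, at 1 to 2 nm per pixel. Keep cones separate.
- Working blind, trace ribbon length in Fiji and score ribbons as anchored, floating or unclear by preset rules. Record empty terminals too.

An anchored ribbon can appear to float when its attachment lies outside the section, so confirm a subset in serial sections, and report lengths as profile lengths. Analyze by mouse, remembering that three per group will only reveal large effects.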